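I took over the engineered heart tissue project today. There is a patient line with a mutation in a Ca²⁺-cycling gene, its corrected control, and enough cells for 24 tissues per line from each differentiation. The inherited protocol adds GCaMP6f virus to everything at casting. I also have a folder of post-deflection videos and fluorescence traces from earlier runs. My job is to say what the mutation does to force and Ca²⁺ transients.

My first thought was to divide mutant force by control force in the existing videos. But GCaMP binds Ca²⁺ for the whole culture period. It could be treating the mutant while burdening the control, enough to make a large deficit look modest. Above all, I need tissues that never received it. The old results will be labeled as conditional on sensor expression and possibly substantial underestimates.

1. I will split each line into eight untransduced, eight empty-vector and eight sensor tissues, match the viral doses and repeat with independent differentiations.

2. I will measure post deflection at one age, pacing rate and external Ca²⁺. Each arm gives R = mean mutant force / mean control force. My headline number is the untransduced 1 − R.

3. Empty vector against untransduced tells me what transduction does. For the sensor itself, I need I = R(sensor) / R(empty vector), where values above one mean masking. Its confidence interval comes from the genotype-by-vector interaction on log force, allowing for batch. I can pool only if that interval rules out distortion large enough to matter.

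4. I will plot absolute forces, since stronger mutants and weaker controls both raise I.

5. Sensor traces may describe partly rescued tissue, so I will also load sensor-free cells briefly with Fura-2. It buffers too, but without weeks of exposure. I will include time to 80% decay, which can lengthen while amplitude and decay constant stay unchanged.

6. If I see rescue, I will try an unrelated buffer, parvalbumin, and check its location, since nuclear protein may do little for force. I will measure phosphorylated AMPK, phosphorylated pyruvate dehydrogenase and BiP transcripts.

The evidence is limited to one patient background and the mechanism is inferred, so I cannot borrow a correction factor. If my own data exclude a meaningful interaction, I can drop the extra arms.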